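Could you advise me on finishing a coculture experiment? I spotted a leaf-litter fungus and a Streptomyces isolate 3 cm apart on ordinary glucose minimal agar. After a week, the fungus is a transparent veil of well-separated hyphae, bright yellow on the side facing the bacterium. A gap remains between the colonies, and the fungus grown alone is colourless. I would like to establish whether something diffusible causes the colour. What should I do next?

Rule out hidden contact first, keeping your present medium. Fine or buried hyphae can cross an apparently empty gap, so repeat the pairing with the bacterium enclosed in dialysis tubing. Include tubing holding sterile medium as a control. You can also apply 10 µL of sterile-filtered supernatant from a seven-day culture beside the fungus on a small plate. Expect paler colour in either test.

Nutrients throughout the agar become a problem when they produce thick mycelium, which can show almost no response, perhaps because each cell gets too little inducer. That calls for nutrient-free agar with separate feeding plugs. Your fungus already grows as a transparent veil and colours strongly, so you have no reason to rebuild the plates.

Next, cut 1 cm squares across both colonies and extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Compare absorbance at 400 nm with the candidate pigments detected by LC-MS. If the colour persists without contact and the controls stay blank, you can report induction by a diffusible factor under these conditions.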